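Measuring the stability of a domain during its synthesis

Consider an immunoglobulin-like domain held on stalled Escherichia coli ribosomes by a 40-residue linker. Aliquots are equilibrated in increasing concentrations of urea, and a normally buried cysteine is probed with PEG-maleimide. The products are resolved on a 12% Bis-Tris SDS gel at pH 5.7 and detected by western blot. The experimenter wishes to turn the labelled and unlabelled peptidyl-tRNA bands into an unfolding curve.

Begin by running the urea series without label, loading each sample beside a portion digested with RNase A after incubation. SDS does not guarantee level bands, because peptidyl-tRNA can run faster after exposure to intermediate urea concentrations. If the digested portions form a level row at the free-chain position, the dip depends on the tRNA and should not be read as unfolding or proteolysis. The evidence comes from one protein system, so establish the shift's size and range yourself. Then box the bands individually in each lane, and measure folding from labelled/(labelled + unlabelled) intensities.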